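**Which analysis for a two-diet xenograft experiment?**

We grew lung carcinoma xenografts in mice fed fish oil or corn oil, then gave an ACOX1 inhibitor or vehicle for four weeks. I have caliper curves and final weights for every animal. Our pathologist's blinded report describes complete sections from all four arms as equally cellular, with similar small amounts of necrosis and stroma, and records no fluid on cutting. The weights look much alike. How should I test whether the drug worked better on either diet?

**Best answer**

Use the final weights and caliper curves in an ordinary two-factor analysis.

There is a reason to pause over this combination. On a fish-oil-rich diet, ACOX1 inhibition can deplete cancer cells without measurably shrinking tumors, apparently because fluid, necrosis and possibly stroma occupy the space. The evidence is limited, but wet, fragile or sparsely cellular tumors in some arms would be a warning. You would then base efficacy on non-necrotic, pan-keratin-positive cancer cells across whole sections, with size and weight secondary.

Your pathologist has already settled that question. Complete sections show similar composition in every arm, and there was no fluid. A gram of treated tumor therefore holds about as much living cancer as a gram of control tumor, so you can proceed as follows.

1. Make a table with one row per mouse, giving diet, treatment and final tumor weight. Account for every randomized animal.
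2. Plot the individual weights by arm and take their logarithms.
3. Fit log weight against diet, drug and the diet-by-drug interaction. Inspect the residuals for unequal spread or extreme values.
4. Estimate drug minus vehicle within each diet. Exponentiate each difference and its confidence limits, using natural logs throughout, to obtain a treated-to-control weight ratio.
5. Use the interaction to judge whether those ratios differ. Significance on one diet and none on the other does not establish a difference between diets.
6. Present the caliper curves as supporting evidence, allowing for repeated measurements on each mouse if you model them.

If both ratios are near one, report that you detected no drug effect, and use the intervals to show how large a benefit remains possible. Include the pathology description in your methods. You need no additional staining to justify this reading.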